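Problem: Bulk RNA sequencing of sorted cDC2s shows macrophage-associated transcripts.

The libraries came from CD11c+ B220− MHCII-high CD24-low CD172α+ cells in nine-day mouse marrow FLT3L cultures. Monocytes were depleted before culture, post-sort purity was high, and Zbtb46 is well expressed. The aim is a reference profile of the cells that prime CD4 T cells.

Likely cause: Roughly half the sorted cells may be CD115+ CX3CR1+ precursors, which contribute macrophage-like RNA and capture antigen well but prime weakly. They express MHCII and Zbtb46 and descend from DC progenitors, so none of your checks excludes them.

Remedy: Repeat the sort with chilled cells, adding CD115, CX3CR1 and CD83. Prepare cDC2 libraries from CD115− CX3CR1− cells, divided into CD83+ mature and CD83− immature fractions. Sequence double positives alongside them to check where the transcripts originate. Relabel the existing libraries "cDC2-gated cells".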